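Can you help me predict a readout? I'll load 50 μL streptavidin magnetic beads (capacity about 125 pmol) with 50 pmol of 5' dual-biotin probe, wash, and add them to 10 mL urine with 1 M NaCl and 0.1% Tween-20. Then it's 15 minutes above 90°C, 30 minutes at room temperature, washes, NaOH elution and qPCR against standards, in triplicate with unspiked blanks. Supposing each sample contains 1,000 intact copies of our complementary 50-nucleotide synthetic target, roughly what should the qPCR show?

Your probe's hardest stretch is the 15 minutes above 90°C. Empty streptavidin unfolds at around 75°C, so the anchor could fail, releasing probes that bind target and get discarded. However, bound biotin stabilizes streptavidin greatly, pushing unfolding above 100°C at saturation, and your probes are loaded beforehand. If one biotin lets go, the second holds it nearby to rebind, which also limits displacement by urinary biotin.

Some probe will probably come off. Since free and tethered probes compete, target loss should roughly follow the fraction released, somewhat amplified by faster hybridization in solution. Losing most of your signal would take substantial shedding, which is unlikely with a dual anchor over this short heating.

Meanwhile, your target spends the hot phase single-stranded, suffering negligible chemical damage across 50 nucleotides, while urinary nucleases are largely inactivated. As the tube cools, it meets about 5 nM probe in 1 M salt. Could it run out of time? Ten millilitres takes several minutes to cool, but high salt lets pairing begin while it is still warm, and capture should take roughly minutes if the beads stay suspended. The target then remains paired through the washes until NaOH frees it.

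I'd expect most of the spike back, roughly 700 to 900 copies per sample if you neutralize and amplify the whole eluate, or proportionally fewer for an aliquot. That puts the Cq within about half a cycle of your 1,000-copy standard, with the unspiked blanks negative.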